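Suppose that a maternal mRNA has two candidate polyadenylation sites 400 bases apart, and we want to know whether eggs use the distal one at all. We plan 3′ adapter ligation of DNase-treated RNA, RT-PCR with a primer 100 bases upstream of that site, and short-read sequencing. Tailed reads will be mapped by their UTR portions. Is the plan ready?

All the evidence will come from one preparation, and agreement among its reads cannot reveal a shared bias. Brain imagers likewise miss the variation between random starts of a denoiser when they resample only one run. In tail amplicons, uridine can appear as frequent as adenosine at the first position although other methods find little.

That may happen here too, but it misleads only if the conclusion depends on which bases begin the tail. This conclusion depends on UTR sequence. Extra uridines might blur the boundary by a few bases, but cannot turn a proximal end into one 400 bases downstream.

The plan is ready. Map the reads, and take tailed molecules ending at the distal site as evidence that it is used.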